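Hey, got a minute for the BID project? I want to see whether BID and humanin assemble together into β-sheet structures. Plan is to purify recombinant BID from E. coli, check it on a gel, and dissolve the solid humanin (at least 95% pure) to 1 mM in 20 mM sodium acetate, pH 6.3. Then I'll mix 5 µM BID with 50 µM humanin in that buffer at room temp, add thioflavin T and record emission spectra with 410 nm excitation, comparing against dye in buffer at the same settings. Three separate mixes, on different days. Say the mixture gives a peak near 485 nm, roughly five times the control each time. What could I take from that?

Consider what a humanin molecule experiences. It first sits at 1 mM in a weak buffer, carrying only a small positive charge and a very hydrophobic stretch that includes four consecutive leucines. During any wait, it can associate with its neighbours and form β-rich aggregates. Dilution to 50 µM need not reverse this, and it then outnumbers BID ten to one. Even a modest aggregated fraction could plausibly raise thioflavin T emission severalfold, because free dye is barely fluorescent. Chemical purity says nothing about this, and fresh mixes could reproduce it every day.

BID, meanwhile, moves from storage buffer into pH 6.3 at room temperature. It probably remains mostly folded and helical, but hydrophobic surfaces or a little aggregated protein, invisible on a denaturing gel, could bind dye. This is probably a smaller contribution, although it is also unmeasured.

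The dye responds to any site that restricts its rotation, whichever molecule supplies it. Comparison with dye in buffer therefore cannot distinguish joint assembly from either component acting alone.

The result would show that the mixture reproducibly contains thioflavin T-binding material, consistent with β-sheet aggregates, but not that BID and humanin assemble together. The necessary additions are 50 µM humanin alone and 5 µM BID alone, each with dye and matched for buffer, stock age and incubation time. A blank-subtracted mixture signal well above their sum would support interaction-dependent assembly. Finding both components in pelleted material, with fibers by electron microscopy and β-structure by circular dichroism or infrared spectroscopy, would then support co-assembly.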